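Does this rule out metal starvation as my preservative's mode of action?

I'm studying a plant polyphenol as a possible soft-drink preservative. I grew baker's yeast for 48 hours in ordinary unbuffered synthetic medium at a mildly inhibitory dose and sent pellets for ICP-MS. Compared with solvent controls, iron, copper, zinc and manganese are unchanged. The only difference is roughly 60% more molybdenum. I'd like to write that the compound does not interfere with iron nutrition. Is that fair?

Not yet, because that molybdenum makes iron deficiency the first thing to test. Yeast in sufficient medium can lose high-affinity iron uptake and gain Mo with no significant shift in iron, copper, cobalt, manganese or zinc. Restricting copper can also raise Mo, and iron uptake depends on copper.

The evidence is narrow. The Mo-only profile comes from one mutant screen in synthetic medium, and it may not extend to your compound. Other groups find reduced Fe or Cu when uptake is impaired, so watch for any of the three changes across a dose series. Include iron-limited cells and FET3, FTR1 and CTR1 deletions, and check your compound stock for Mo.

Next, see whether treatment induces the iron regulon and sensitizes cells to an iron chelator. Add iron or copper separately and look for restored growth and normal Mo. Note the final pH too, as acidity might make molybdate stick to cell walls.

Your main competing explanation is mitochondrial damage. Look for low K and Mn, and test growth on glycerol with and without the metals even if both are normal.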